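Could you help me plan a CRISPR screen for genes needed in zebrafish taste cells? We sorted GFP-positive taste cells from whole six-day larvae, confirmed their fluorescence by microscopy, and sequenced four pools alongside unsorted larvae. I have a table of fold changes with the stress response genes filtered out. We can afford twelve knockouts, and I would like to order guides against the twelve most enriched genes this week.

Hold the order until you know where those genes are expressed. A few pancreatic cells can pass both gating and microscopy, and their abundant, exclusive transcripts can outrank real taste genes. You could end up knocking out digestive enzymes.

Annotate the leaders by organ, and set aside any digestive block and genes that follow it across your pools. Locate known taste-specific markers, then draw candidates down to that depth, even beyond rank one hundred. Spend your twelve knockouts on genes that stain taste buds by in situ hybridization in intact larvae.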